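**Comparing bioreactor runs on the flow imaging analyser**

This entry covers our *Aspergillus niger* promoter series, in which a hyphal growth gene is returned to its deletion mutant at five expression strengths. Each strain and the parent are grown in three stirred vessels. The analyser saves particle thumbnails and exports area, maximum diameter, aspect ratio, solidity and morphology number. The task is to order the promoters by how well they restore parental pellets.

1. **Plot each exported measurement separately against promoter strength.** Morphology number is roughly (solidity/aspect ratio)^1.5 and ignores size. Normal hyphae returning in patches can roughen a pellet as it becomes rounder. Both terms then fall, leaving the score flat during real recovery.
2. **Open the thumbnails wherever solidity moves away from the parent.** Healthy tufts, impeller damage and bad outlines all lower it. Use the microscope if edges are unclear.
3. **Calculate 100 × pellet area / total fungal area.** This pelleted percentage accounts for dispersed growth. Set size gates from outlined images, and dilute samples containing mats, which can pass as pellets.
4. **Order promoters by their gaps from the parent in diameter, aspect ratio and pelleted percentage.** Admit solidity only if the images show it following recovery, because it can invert the order.
5. **Estimate intervals across vessels, and record ties and conflicts.** Particles from one vessel are not independent.
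6. **Compare the order with young hyphal length and length per branch on agar.** The patchiness explanation rests on visual evidence for one gene, so our strains need their own check.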